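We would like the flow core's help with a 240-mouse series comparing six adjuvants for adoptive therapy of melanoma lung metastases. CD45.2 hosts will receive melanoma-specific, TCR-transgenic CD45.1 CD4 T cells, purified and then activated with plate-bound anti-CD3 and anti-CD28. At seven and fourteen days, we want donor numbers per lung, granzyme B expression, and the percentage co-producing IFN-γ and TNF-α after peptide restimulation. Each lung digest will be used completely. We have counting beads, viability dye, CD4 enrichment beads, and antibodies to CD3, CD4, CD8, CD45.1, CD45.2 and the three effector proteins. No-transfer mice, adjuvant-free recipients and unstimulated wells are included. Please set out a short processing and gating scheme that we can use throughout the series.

The natural scheme is to enrich for CD4, gate on CD3 and CD4, and then find CD45.1. But that assumes the donors will still look like CD4 cells after two weeks in a tumour-bearing lung, and we only know what they looked like going in.

Suppose they don't. They have had strong stimulation, and then they meet persistent antigen plus an adjuvant. That can lower surface CD3 and CD4, and from what I know of these cells, repeatedly stimulated CD4 cells can sometimes become double-negative or acquire CD8. Does purifying them beforehand protect us? No, because the change would come afterwards. Would your controls reveal it? They would pass through the same beads and gates, so probably not. I expect most donors to keep CD4, but an adjuvant that drove some to lose it could look falsely weak, and there would be no digest left to check.

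So do we need enrichment at all? Rare donors would argue for it, but skipping it mainly costs acquisition time. It would also remove most of the class II-positive cells that present your peptide. And could we trust CD45.1 without a lineage gate? Lung macrophages are autofluorescent, but requiring CD45.2 negativity should remove them, and your no-transfer mice will show what background remains.

Let's leave the CD4 beads out, then. Bring each whole digest to a known volume and take a fixed fraction, adding counting beads before further washes, for donor numbers and unstimulated granzyme B. Split the rest between peptide and unstimulated wells for about five hours with brefeldin A. Stain for viability and surface markers, then fix, permeabilise and stain the effector proteins.

Gate generously on scatter to include blasts, then on singlets, live cells and CD45.1-positive, CD45.2-negative events. Scale that count by bead recovery and the fraction sampled to get donors per lung. Use the same gate as the denominator for granzyme B and for background-subtracted IFN-γ and TNF-α co-production. Record CD3, CD4 and CD8 within the donors, but never use them to decide who counts as one.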